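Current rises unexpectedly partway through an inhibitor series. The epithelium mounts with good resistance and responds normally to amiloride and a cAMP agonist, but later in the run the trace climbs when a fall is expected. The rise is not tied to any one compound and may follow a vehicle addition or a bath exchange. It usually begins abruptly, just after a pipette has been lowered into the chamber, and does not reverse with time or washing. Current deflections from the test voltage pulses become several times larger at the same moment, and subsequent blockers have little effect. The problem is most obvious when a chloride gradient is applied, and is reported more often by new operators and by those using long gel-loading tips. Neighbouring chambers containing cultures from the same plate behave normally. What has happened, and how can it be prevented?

The pipette tip has almost certainly scraped or punctured the epithelium. Larger pulse deflections mean resistance has collapsed, and the chloride gradient drives a leak current that blockers cannot inhibit. Confirm by calculating resistance before and after the jump and inspecting the insert. If it is intact, suspect a knocked edge seal. Exclude everything after the jump and repeat on a fresh culture.

To prevent it:

1. Use short tips or fit a depth stop so they cannot reach the cells.
2. Add compounds just below the surface, against the reservoir wall, and let the gas lift mix them.
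3. Exchange baths slowly through fixed tubing, keeping both sides level.
4. Have new operators practise on blank inserts, and keep test pulses running during experiments so damage shows immediately.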